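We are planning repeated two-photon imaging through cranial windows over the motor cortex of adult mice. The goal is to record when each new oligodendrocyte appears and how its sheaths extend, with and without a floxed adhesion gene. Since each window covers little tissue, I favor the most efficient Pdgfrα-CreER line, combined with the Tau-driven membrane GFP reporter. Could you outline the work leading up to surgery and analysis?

Settle the cross before implanting windows. Following a cell requires telling it from its surroundings, and that driver with Tau-mGFP labels the motor cortex too widely to identify individuals. Its reported progenitor specificity with Rosa26-YFP is no guarantee. The problem is unexplained and is known from one adult C57BL/6 colony.

Choose the separate, less efficient Pdgfrα-CreERT2 transgenic, dating from 2008. Pilot it with GFP and PDGFRα staining at day 7 and your last imaging date, including same-genotype littermates given vehicle. Look for isolated lineage cells and nearly empty controls, and check that your microscope resolves the sheaths in living animals.

Deletion will be incomplete, so measure it independently of GFP. Also verify that both genotypes have matching fractions of labeled progenitors.

Similar appearance rates could reflect a diluted phenotype. Add an efficient-driver cohort without Tau-mGFP, giving 0.2 mg/mL EdU in drinking water for 24 days from day 7 after the first tamoxifen dose. Confirm that nearly all progenitors are labeled, then compare EdU-positive, CC1-positive densities. This tests cell production only. Schedule the main surgeries once the pilot passes.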